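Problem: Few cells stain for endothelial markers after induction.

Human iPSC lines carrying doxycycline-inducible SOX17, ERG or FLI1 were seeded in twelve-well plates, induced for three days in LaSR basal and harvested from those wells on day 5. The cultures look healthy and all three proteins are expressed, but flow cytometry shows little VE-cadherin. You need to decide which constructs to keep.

Keep all three until you have varied passaging and base medium, since either can hide a capable factor. Replating alone can lift SOX17 from a few percent VE-cadherin-positive cells to nearly half. Unpassaged ETV2 cultures can go from about a third converted in LaSR basal to nearly all in plain DMEM/F12.

1. Induce each line in LaSR basal, mTeSR and plain DMEM/F12, holding growth factors and prior maintenance medium constant. Leave insulin out of the DMEM/F12, as it lowers ETV2 conversion. Start at about 10% confluence and include near-confluent wells.
2. On day 2, dissociate wells from every medium with Accutase. Replate at about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632 and continued doxycycline. Bracket that density, and keep undisturbed and uninduced controls.

Then refine the conditions.

3. Compare three, four and five days of induction in replated cells, expecting a modest gain. Titrate doxycycline, including 500 ng/mL and above.
4. If CD31 lags, add 25 ng/mL FGF2 from day 2. Do not count on it to rescue unpassaged wells.
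5. Compare E8 with TeSR for maintenance, as E8 may improve conversion.
6. Score VE-cadherin, CD34 and CD31 separately. Calculate yield per starting cell as (positive fraction × cells harvested) ÷ (fraction of day 2 suspension replated × starting cells).
7. Confirm hits in a second line, and check acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α.

The support for replating comes mostly from SOX17 in one line, so let your paired wells show whether it helps ERG or FLI1. Set aside an expressed factor if it stays low across media, passaging, densities and induction lengths.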